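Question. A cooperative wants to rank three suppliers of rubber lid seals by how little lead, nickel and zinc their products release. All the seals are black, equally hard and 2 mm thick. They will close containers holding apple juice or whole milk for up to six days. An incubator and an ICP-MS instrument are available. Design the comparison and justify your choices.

Model answer. A single ranking has to hold in two chemically different environments. It is tempting to choose whichever test sounds harsher and let it represent both. However, severity belongs to the pairing of a material with its surroundings, so candidates can change places when the surroundings change.

The obvious choice for metals, 3% acetic acid, represents only the juice. It can greatly understate the lead or nickel that an elastomer releases into 50% ethanol, the usual milk simulant, possibly because ethanol extracts metals held in organic additives. A ranking in acid could therefore award the contract to the seal that releases most lead.

Neither liquid is a dependable worst case, as acid usually extracts more zinc. I would immerse separate replicate pieces from every supplier in each liquid, at 2 mL per cm², for ten days at 40 °C, since contact exceeds a day. Each liquid needs its own blanks and quantification limits. For every seal and element I would take the higher of the two results, reject any seal exceeding a limit, and rank the remainder on those higher values.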